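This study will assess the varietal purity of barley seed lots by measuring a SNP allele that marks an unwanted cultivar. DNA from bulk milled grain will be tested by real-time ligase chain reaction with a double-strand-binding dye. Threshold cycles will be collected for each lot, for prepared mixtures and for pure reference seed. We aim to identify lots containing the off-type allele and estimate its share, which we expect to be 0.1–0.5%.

A result accepted on standard-curve efficiency alone could pass a contaminated lot whose signal was lost in background from the pure cultivar. In the corresponding assay for sheep PRNP V136, ten additional seconds of fluorescence hold raise background enough to worsen detection and quantification about threefold, without affecting efficiency. This has not been established in barley, but a brief hold costs little. We will therefore fix the hold at the cycler's reliable minimum before collecting any calibration data.

Mixture standards will be fitted as Ct = a + b × log10(frequency). About 25 pure-cultivar samples will supply the background mean Ct, m, and standard deviation, s. Limits will be computed as 10^((m − k × s − a)/b), taking k = 3 for detection and k = 10 for quantification. Known genomic blends will verify accuracy, and any change in timing will trigger fresh measurement of both limits.

Lots above the quantification limit will receive a numerical estimate. Those between the limits will be reported as containing the allele, and the remainder as not detected at the stated limit.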